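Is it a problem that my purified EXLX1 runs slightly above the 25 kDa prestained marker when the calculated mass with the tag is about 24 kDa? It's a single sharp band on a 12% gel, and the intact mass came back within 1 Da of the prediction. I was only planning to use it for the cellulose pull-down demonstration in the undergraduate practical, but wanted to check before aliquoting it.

No, that's fine, so go ahead and aliquot it. Prestained markers give only approximate sizes, and a tagged 24 kDa protein running just above the 25 kDa band is entirely ordinary. An intact mass within 1 Da is much stronger evidence that you have the right protein, and the single sharp band shows it's clean enough for a pull-down.

Freeze single-use aliquots, with a few spares, and tell the students to expect a band at about 25 kDa. An input lane beside the supernatant and cellulose pellet will give them a direct reference.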